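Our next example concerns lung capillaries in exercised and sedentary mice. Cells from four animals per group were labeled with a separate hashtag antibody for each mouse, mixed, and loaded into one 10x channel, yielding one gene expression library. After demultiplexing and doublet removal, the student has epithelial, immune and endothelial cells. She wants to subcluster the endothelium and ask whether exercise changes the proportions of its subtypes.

Cells prepared in one library share its technical quirks. When each condition has its own library, Cmss1 and Cdk8 can rise across cell types in one and distort subclusters. That is why we list them with Gm42418 and Malat1, and look for matching shifts in unrelated lineages. But these eight mice share a library. No difference between libraries exists to imitate exercise, and there is no such comparison to run. She should use her normal exclusions, run PCA, cluster, and compare subtype proportions with the mouse as the replicate.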